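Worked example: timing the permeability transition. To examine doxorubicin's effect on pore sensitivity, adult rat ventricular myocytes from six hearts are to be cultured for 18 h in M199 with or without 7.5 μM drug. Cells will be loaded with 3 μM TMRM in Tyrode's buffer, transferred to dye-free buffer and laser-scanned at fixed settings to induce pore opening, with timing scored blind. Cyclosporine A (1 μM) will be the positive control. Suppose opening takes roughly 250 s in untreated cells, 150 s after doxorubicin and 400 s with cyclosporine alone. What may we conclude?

Let's start with what drives the clock. TMRM accumulates in polarised mitochondria and generates oxidants under the laser until the pore opens. The assay assumes that the cells being compared load similarly and that TMRM is the main light absorber, so we should check both after doxorubicin.

Could the drug change membrane potential and hence loading? If timing scales roughly inversely with dye content, we would need about 1.7 times as much TMRM to turn 250 s into 150 s. That requires hyperpolarisation, whereas 18 h of doxorubicin is more likely to leave the potential similar or lower. Less dye would mean less photodynamic stress and later opening, tending to understate our effect. A potential check with low, non-quenching TMRM would help refine its size.

Doxorubicin also absorbs light and fluoresces, so could it add its own laser-driven stress? At the usual 543–561 nm excitation, it absorbs far more weakly than TMRM, and much of the retained drug is nuclear. TMRM loaded at 3 μM becomes enormously concentrated in mitochondria, so it should dominate both the photochemistry and the signal change we time.

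We may reasonably conclude that doxorubicin pretreatment sensitises these myocytes to oxidant-induced pore opening, shortening the time by about 40%. The 60% delay with cyclosporine supports reading the endpoint as the permeability transition. This applies to the cells that survived culture, and the sensitisation could arise through oxidant or calcium burden without direct action on the pore. To claim that cyclosporine prevents it, we would need a combined treatment group.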